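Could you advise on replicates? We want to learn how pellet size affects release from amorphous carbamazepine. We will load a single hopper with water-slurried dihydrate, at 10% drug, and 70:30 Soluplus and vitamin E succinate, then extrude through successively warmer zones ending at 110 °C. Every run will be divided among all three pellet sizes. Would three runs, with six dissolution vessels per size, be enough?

Variation between runs would be the usual concern, but splitting each across all sizes protects your comparison.

I am more interested in that single hopper, which leaves the heating profile to decide which component changes first. If one becomes receptive only after the other has settled down again, they miss each other, and replication merely repeats the miss.

Your dihydrate probably passes through a disordered state on drying, then recrystallizes at roughly 85–90 °C with the Soluplus still poorly melted. You would be measuring partly crystalline pellets and reporting their release as that of amorphous drug.

Three runs are a reasonable start once the hydrate is fed into preformed melt. Send only polymer and plasticizer through two kneading blocks at 140 °C. Cool that stream to around 60 °C, introduce the dihydrate from another feeder, and knead immediately with a 90° block. Count a run as a replicate only when polarized light microscopy finds no crystals.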